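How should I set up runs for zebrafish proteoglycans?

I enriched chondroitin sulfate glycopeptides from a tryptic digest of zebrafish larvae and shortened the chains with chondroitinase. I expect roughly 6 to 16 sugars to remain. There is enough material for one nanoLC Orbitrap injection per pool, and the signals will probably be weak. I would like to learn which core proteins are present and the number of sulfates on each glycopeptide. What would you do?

Your spectra will arise in two stages. Nanospray first produces intact ions, which are weighed in MS1, and HCD then breaks selected ions apart. Sulfate falls off extensively in the second stage, but loss in a gentle source appears limited. That means one positive-mode injection can answer both questions.

Polarity switching is tempting for such a labile group, but it takes cycle time from your weak precursors, and negative mode sequences peptides poorly.

Spray at about 1.8 kV, record MS1 at 120,000 resolution, and use HCD at 30% and 40%. Search with the whole glycan as a neutral loss to identify the peptide. Never count sulfates from fragments, which may have none left. Take the neutral monoisotopic precursor mass M, remove other modifications and adducts, and calculate (M − peptide − 993.2809 − 379.1115k)/79.9568, with k disaccharides beyond the hexasaccharide. Accept an integer count whose composition matches within 10 ppm.

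The evidence lacks a direct polarity comparison, so overlay chromatograms of precursors one sulfate apart. Separated peaks support real glycoforms. Identical profiles may indicate source loss, in which case you should soften the source and regard your counts as minimums.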